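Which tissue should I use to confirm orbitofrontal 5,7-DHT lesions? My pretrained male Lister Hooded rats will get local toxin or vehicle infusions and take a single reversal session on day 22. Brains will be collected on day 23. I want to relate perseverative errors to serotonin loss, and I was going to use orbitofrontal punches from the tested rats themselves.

Use those punches. A separate verification group is useful when weeks or months lie between the important test and collection, since locally depleted orbitofrontal serotonin can appear normal beyond three months.

Your gap is one day after a single session, so the terminal measurement is the relevant one. Compare it with orbitofrontal serotonin in your shams and take it at face value. If values are normal, you cannot claim depletion for that session or appeal to later recovery. Go ahead with the day-23 assay as your lesion check.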